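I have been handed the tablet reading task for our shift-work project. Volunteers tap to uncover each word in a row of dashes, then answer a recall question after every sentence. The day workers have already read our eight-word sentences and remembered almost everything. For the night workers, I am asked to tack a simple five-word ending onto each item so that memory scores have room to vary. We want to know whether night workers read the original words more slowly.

First, I need both groups reading sentences of the same total length, so I will collect new day-worker data with the extended items. Reusing the old baseline is tempting because the opening words are identical. But in a moving window, lengthening sentences can cut times on unchanged words by roughly a quarter, even when the addition comes later and recall gets harder. That could bury any slowing from night work. The size on our tablets is uncertain, and I can check it by randomly assigning day workers to either version.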